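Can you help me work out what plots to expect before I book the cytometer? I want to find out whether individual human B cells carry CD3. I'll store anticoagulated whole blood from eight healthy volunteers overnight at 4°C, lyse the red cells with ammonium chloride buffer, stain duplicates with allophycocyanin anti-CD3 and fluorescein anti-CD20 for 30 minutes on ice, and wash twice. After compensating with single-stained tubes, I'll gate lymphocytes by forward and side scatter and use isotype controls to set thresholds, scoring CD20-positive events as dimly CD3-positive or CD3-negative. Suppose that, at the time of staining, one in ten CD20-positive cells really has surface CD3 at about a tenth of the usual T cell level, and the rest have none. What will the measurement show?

Picture CD20 on the horizontal axis and CD3 on the vertical. Within your lymphocyte gate, T cells will form a large CD3-bright cloud at upper left, NK cells will sit at lower left, and B cells, roughly 5 to 15% of lymphocytes, will lie to the right. Allophycocyanin anti-CD3 usually puts T cells roughly a hundredfold or more above background, so a cell with a tenth of that signal should still clear the isotype threshold. Fluorescein and allophycocyanin have very little spectral overlap, so compensation should hardly blur that separation.

Could a T cell stuck to a B cell pass for one of your dim cells? Some pairs can get through a scatter gate, but each contains a whole T cell and carries its full CD3 signal. They will therefore lie level with the T cells, about a decade above the population you want. To land in the dim region, a pair would need a T cell with only a tenth of the normal CD3, and such pairs should be far too rare to shift a 10% result. Just draw the dim gate from the isotype threshold to below the T cell cloud, so that it really means dim. A forward scatter area versus height gate will tidy the plot, but the distinction doesn't depend on it.

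For counting, 50,000 lymphocytes would give you roughly 5,000 CD20-positive events, including about 500 dim ones, which is plenty for duplicates to agree closely.

You should see about 90% of the scored CD20-positive cells as CD3-negative and about 10% as dimly CD3-positive. On a CD3 histogram, those will form a small second peak or shoulder at around a tenth of the T cell intensity, reflecting individual cells that carry CD3 at the time of staining.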